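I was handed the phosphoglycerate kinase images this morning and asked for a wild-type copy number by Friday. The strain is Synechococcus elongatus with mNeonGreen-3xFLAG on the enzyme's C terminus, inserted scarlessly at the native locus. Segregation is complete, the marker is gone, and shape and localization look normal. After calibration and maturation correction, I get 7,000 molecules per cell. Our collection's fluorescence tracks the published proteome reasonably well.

I should report about 14,000 copies, dividing 7,000 by an assumed tagged-to-wild-type ratio of 0.5. With this organism and tag, I expect about half the protein to be missing, Calvin cycle enzymes included. Centering my error bars on 7,000 would wrongly treat gains and losses as equally likely. Our agreement with the published proteome doesn't help, because a shared loss preserves correlation.

I'll label the factor provisional, since support is sparse and this kinase could be unaffected. Mass spectrometry of matched tagged and wild-type lysates would give me its actual ratio.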